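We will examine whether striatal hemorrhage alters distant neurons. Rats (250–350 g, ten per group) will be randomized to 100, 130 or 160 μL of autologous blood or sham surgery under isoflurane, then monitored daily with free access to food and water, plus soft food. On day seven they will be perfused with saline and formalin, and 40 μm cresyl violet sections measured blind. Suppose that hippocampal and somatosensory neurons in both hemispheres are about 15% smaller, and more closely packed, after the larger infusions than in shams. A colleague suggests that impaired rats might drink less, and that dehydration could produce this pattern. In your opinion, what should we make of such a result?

I start with the method. Perfusion fixation and Nissl morphometry were worked out on normal brain, and comparisons assume that fixative arrives evenly and that processing shrinks every group alike. Does a brain with a hematoma qualify? Near the clot it may not, but by day seven edema is receding, and distant tissue should perfuse adequately. Poor fixation would also tend to give patchy, dark, distorted neurons, which I could recognize, rather than evenly smaller ones on both sides.

Could dehydration do it? Impaired rats may drink less, but losing 15% of cell volume osmotically would need plasma osmolality to rise by roughly 50 mOsm/kg, and more if the 15% refers to area. Over days, brain cells also defend their volume by accumulating osmolytes. Such severe dehydration is unlikely to pass unnoticed in rats checked daily and given soft food. Body weights and terminal plasma sodium would settle it cheaply.

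I would therefore read this as a real, widespread reduction in neuronal size and spacing after large hemorrhages, with dehydration a minor contributor at most. It fits distant tissue giving up volume to accommodate the mass, although these sections alone cannot establish that mechanism or distinguish reversible adaptation from injury.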